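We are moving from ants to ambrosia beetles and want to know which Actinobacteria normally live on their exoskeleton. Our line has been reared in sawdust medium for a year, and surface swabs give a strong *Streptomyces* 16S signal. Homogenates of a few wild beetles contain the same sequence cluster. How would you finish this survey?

Preserve young and mature beetles straight from several wild galleries, then sequence dissected cuticle and gut separately, alongside blanks. Call *Streptomyces* a natural surface associate only if those cuticles consistently carry it.

Your two datasets could agree for unrelated reasons, with rearing supplying the surface population and guts supplying the wild signal. Fungus-farming ants present both hazards: some gain cuticular Actinobacteria in captivity while others retain native strains, and some house close relatives internally. Ant evidence cannot establish what beetles do, so resample those same gallery families after rearing to check.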